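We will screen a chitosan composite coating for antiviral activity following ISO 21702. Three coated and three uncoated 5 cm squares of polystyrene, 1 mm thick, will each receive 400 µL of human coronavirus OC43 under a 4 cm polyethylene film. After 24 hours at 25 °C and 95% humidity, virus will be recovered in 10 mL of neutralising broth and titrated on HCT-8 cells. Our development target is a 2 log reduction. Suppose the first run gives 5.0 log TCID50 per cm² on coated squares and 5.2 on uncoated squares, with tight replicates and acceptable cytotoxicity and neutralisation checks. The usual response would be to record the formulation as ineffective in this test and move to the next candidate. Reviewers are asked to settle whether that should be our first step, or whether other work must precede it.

A difference of 0.2 log is about the size of ordinary titration noise and far short of 2 logs, so I need a reason why an active coating could have looked this inert.

Could the control have lost so much virus that it hid an effect? With 5.2 log per cm² remaining after 24 hours, there should be ample room to see a hundredfold fall. Could the extract have damaged the HCT-8 cells and mimicked infection? The cytotoxicity check argues against that. Failed neutralisation, or virus sticking to the coating during recovery, would make the coating look better, so neither explains a poor result.

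Did the virus actually reach the surface? Spreading 400 µL over 16 cm² gives a layer 0.25 mm deep. At a typical diffusion coefficient of a few square micrometres per second, a virion crosses that in a few hours, and the film and humidity keep it wet throughout. It should have had repeated opportunities for contact, and tight replicates give me no hint of patchy coating or leaking inoculum.

What does it find on arrival? Assuming ordinary culture medium near neutral pH, the chitosan will be largely uncharged, since its amines have a pKa around 6.5, and medium components may adsorb to it. That could explain weak activity. But those are the conditions in which we chose to demand performance. Acidifying the inoculum or letting it dry would ask a different question, and nothing stated suggests that this composite needs light or another trigger that the test withheld.

None of this gives me grounds to distrust the measurement, and a repeat is very unlikely to find the missing 1.8 logs. I would record the formulation as ineffective against OC43 under these ISO 21702 conditions and move to the next candidate, with high confidence and no preceding work.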